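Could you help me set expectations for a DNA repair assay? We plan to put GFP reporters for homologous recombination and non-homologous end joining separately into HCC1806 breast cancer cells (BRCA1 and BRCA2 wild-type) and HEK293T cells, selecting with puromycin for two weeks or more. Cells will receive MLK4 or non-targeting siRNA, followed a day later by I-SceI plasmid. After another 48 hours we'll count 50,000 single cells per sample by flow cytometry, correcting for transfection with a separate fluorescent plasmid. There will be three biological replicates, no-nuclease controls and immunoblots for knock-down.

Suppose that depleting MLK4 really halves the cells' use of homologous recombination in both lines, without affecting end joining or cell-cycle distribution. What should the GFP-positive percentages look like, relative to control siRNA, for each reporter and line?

Expect the homologous recombination reporter to give about 50% of the control-siRNA value in both HCC1806 and HEK293T, and the end-joining reporter to stay at about 100% in both. These ratios apply after subtracting the no-nuclease background and correcting for transfection.

Each GFP-positive cell records a repair event that restored the reporter, so halving use of the pathway should halve their frequency. Absolute percentages will depend on the integration site and I-SceI delivery, and will probably be higher in HEK293T. As rough illustrations, recombination might fall from 4% to 2% in HEK293T and from 1% to 0.5% in HCC1806, while an end-joining value of 5% would stay near 5%.

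Could weak baseline recombination in HCC1806 conceal the drop? It would have to be so weak that I-SceI barely raised GFP above background, and with wild-type BRCA1 and BRCA2 there is no particular reason to expect that. A partial defect would lower the starting percentage while leaving the twofold ratio intact. Even a control value of 0.4% gives 200 positive cells in 50,000, against 100 after knock-down, with counting errors of roughly 7% and 10%. Those are readily distinguished, and your no-nuclease samples will show the margin over background.

Normalise to control siRNA within each line and replicate. With cell-cycle distribution unchanged, this pattern would indicate a selective reduction in homologous recombination.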